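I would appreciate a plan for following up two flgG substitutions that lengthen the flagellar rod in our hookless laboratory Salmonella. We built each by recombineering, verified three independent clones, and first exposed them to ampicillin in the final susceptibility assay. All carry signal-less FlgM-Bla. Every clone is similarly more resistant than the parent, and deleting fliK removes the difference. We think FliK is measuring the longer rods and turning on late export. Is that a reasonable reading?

Resistance in this assay comes from reporter reaching the periplasm. When rare survivors are selected with the common flhB class masked, that can reflect secY (prl) mutations or faulty flagellar pores. Your alleles, however, were constructed without ampicillin selection, and independent clones agree, so nothing enriched those hidden mutations. Keep your interpretation and proceed normally. Repeat the minimum inhibitory concentration measurements alongside the parent, check reporter levels by immunoblot, and measure rod lengths by electron microscopy with and without FliK. You do not need to search for additional mutations.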